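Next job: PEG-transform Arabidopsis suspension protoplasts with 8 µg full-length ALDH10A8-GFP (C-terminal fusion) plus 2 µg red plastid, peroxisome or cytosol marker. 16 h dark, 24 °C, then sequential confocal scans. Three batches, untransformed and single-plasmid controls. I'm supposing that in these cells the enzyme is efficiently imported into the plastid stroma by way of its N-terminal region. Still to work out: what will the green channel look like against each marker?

The green channel reports folded GFP wherever it lies, along with any autofluorescence or bleed-through. Because the tag is C-terminal, the N-terminal targeting region remains free, and any cleavage of that region on import leaves GFP attached to the enzyme. GFP folds and fluoresces well in the stroma.

Plastid autofluorescence or red marker leakage could imitate colocalization, but would have to rival the fusion's brightness. Suspension cells generally contain little chlorophyll, sequential scanning limits crosstalk, and the untransformed and single-plasmid controls would expose either source. The small plastids of these cells could also be mistaken for peroxisomes by shape, but the two markers settle that directly.

Strong expression might saturate import, or proteolysis might release free GFP. Either would add a diffuse background, but hiding the plastids would require much of the GFP to remain outside them. That is unlikely with efficient import, especially since the small stromal volume concentrates the signal. Without import, green would instead follow the cytosol marker, leaving plastids as dark gaps.

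On the stated assumption, green should fill discrete round or elongated plastids, roughly one to a few micrometers across, scattered through the cytoplasm and often clustered around the nucleus, sometimes with thin stromules. These should coincide with the red plastid marker and appear yellow in the merge. Against the peroxisome marker, green bodies and generally smaller red dots should be separate, though occasionally adjacent. Against the cytosol marker, green bodies should occupy gaps in the red cytoplasmic rim and strands, with little diffuse green and a dark vacuole.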